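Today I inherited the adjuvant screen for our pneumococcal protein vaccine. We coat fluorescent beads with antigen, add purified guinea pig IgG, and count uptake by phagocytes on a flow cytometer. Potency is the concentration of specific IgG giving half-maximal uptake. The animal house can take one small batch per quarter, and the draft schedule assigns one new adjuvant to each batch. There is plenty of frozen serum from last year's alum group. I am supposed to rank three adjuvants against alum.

The natural first move is to put frozen alum samples in every cytometer run and normalize to them. That would track the instrument and cells, but every adjuvant would remain tied to its own cohort. Potency per microgram can move two- to threefold between identically vaccinated cohorts, enough to scramble my ranking.

So every batch needs its own alum animals. I will randomize each among candidate, alum on its original regimen, and negative controls, then immunize and bleed them together. After fitting each animal's half-maximal concentration, I will calculate the candidate-to-alum geometric mean ratio and confidence interval within that batch. Close contenders will need to meet in one batch.

The evidence for these shifts is slim and comes from rabbits, so I will watch for them here. Individual frozen samples will run as a separate group. Changes from their earlier readings suggest drift or storage damage. Stable readings that disagree with fresh alum animals suggest cohort or lot effects. Any candidate tested without concurrent alum animals gets labeled exploratory.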